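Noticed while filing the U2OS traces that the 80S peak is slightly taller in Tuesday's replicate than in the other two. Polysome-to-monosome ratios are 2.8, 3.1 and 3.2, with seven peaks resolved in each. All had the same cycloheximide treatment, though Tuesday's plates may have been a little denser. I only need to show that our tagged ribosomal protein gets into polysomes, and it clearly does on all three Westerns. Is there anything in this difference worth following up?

No, this looks like ordinary variation between good gradients. Ratios of 2.8 to 3.2 with seven resolved peaks indicate well-preserved polysomes, and slightly denser plates could easily account for a little more 80S, since initiation slows as cells approach confluence. Even where you draw the baseline can shift the ratio that much.

Your tagged protein enters polysomes in all three replicates, so go ahead and make the figure, using a representative trace aligned above its own Western. Just note Tuesday's possible density difference when you file the traces.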